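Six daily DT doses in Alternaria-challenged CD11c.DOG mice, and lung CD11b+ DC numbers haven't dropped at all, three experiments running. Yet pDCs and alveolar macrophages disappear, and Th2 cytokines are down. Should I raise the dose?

I wouldn't raise it yet. Losing pDCs and alveolar macrophages shows that DT is working in the lung. My best bet is that you are depleting CD11b+ cDC2s, but CD64+ inflammatory DCs are filling their gate. With repeated DT in inflamed lung, these can rise above control levels and keep both CD11b+ and total DC counts from falling. The lower Th2 response fits that, but you need subset counts to confirm it with Alternaria.

These are the possibilities, likeliest first:

1. Inflammatory DCs are masking the loss. Exclude Siglec-F+ cells and MerTK+CD64+ macrophages, keeping other CD64+ cells, then separate CD26-high cDC2s from CD64+ CD26-low inflammatory DCs. Add CD88 if you can, since it marks monocyte-derived cells and activated cDC2s can pick up some CD64. Judge depletion on absolute numbers of Mgl2+ (CD301b+) cDC2s and XCR1+ cDC1s, which should both fall. Set gates on challenged controls, as some inflammatory DCs express Mgl2 weakly.

2. Real cDC2s are being replaced between doses. Incoming precursors may express too little CD11c, and so too little DTR, to be killed promptly. Compare harvests about 12 and 24 hours after the last dose. If numbers dip and rebound, time DT so that the trough covers each challenge.

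3. The dose is marginal for this subset. The usual amount is about 8 ng/g intraperitoneally. If properly gated cDC2s persist even at the early harvest, compare your dose with double in a small pilot, watching body weight.

The quickest check is to regate your existing files, if they include CD64 or Ly6C, and see whether inflammatory DC gains offset cDC2 losses. Otherwise, run PBS and DT groups with and without Alternaria using the extended panel, taking mediastinal nodes and spleen too. A CD11b+ drop in unchallenged lungs alone points to recruitment, and the new markers will tell you which cells are arriving.

Include equally challenged, DT-treated transgene-negative littermates, and be careful about attributing the Th2 drop to cDC2s while macrophages and pDCs are also missing. If depletion stays ambiguous, try restoring the response with sorted cDC2s, or use Mgl2-DTR or Irf4-floxed CD11c-Cre mice as an independent test.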